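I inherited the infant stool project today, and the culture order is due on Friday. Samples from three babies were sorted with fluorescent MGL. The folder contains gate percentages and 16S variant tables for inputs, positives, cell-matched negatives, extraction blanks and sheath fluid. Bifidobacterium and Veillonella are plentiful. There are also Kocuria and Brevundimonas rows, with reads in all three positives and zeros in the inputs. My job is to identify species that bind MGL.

My instinct is to delete those two rows, since one suggests skin and the other water. But that is a guess about their source, and I have been asked about binding. An input zero only means below detection, and concentrating rare stained cells is exactly what the sorter does. Even a cell picked up from a nappy could have reached the positive tube by binding MGL. I need two lists.

I will score the variants seen in all three inputs and above 0.1% in at least two. For each baby I will compute f × p / u, which is the positive event proportion times abundance in the positives, divided by input abundance. Then I will rank the means and plot them against input abundance to make sure it is not driving the order.

Kocuria and Brevundimonas cannot go into that calculation, because whatever I put in place of zero would decide their rank. They go on an unscored list, with anything else that shows the same recurring pattern.

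Could they just be kit DNA? That would appear in all three babies too, so I must check the extraction blanks, sheath fluid and matched negatives. Similar levels there would push them down my list. Otherwise they go on Friday's order beside the best scorers. I know of no dependable success rate for either list, so I will fund both.

I will match exact variants to species, since relatives can differ. If the Kocuria variant fits two species, I will order both.

Each culture gets flow cytometry at the original MGL concentration, a titration, an unstained tube and a detection-antibody-only tube. I will call it specific only if the signal drops with 100 mM GalNAc and also with 10 mM EGTA. If nothing stains, I can speak only for that strain under those growth conditions.

Should either unscored candidate pass, I will write it up as a binder detected only after sorting. Before suggesting that it lives in these babies, I would want targeted qPCR on the stored stool.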